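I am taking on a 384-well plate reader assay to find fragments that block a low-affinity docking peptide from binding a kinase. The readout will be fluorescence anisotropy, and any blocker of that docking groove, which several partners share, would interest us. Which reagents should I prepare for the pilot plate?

Our weak peptide would stay mostly unbound as a tracer unless I used far more kinase. I can instead label a tighter partner for that groove, provided it stays soluble. I will measure its Kd, set kinase for half-maximal binding, and titrate in our peptide unlabeled. The swap is proven for yeast kinetochore peptides in a spectrometer, so my plates must show sigmoidal displacement with ours and none with a nonbinder. If they do, I will screen with our peptide as the positive control and confirm that hits block it directly.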